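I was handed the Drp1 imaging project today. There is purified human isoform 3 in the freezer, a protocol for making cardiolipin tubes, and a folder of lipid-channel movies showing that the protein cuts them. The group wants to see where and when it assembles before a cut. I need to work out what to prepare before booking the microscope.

Unlabeled Drp1 could mask a broken probe, so I'll test each probe alone. It must stay on washed tubes, and its GTPase rate with cardiolipin liposomes divided by its rate without must clearly exceed one, with wild type as my reference. Ordinary Alexa 488 maleimide labeling essentially kills that stimulation. BODIPY-FL iodoacetamide can keep it but may cause aggregation. GFP hurts at either end, and labs disagree about which is safer. C-terminal monomeric EGFP, mixed 1:1 with unlabeled protein, is one working option, but others' results vary, so I'll check mine.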